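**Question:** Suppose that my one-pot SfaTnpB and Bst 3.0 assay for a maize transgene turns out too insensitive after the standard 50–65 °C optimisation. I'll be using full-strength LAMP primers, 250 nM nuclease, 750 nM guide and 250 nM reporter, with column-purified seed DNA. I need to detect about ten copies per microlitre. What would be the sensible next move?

**Best answer:** Notice that you have two multiplying stages in series, with the recipe tuned entirely for the first. In that arrangement, weak output needn't mean weak supply. The second stage may have ample material and be held back by the very conditions that provide it.

For you, those conditions are heat and concentrated LAMP reagents. Hot reactions lose SfaTnpB signal, though it isn't clear whether through inactivation or amplicon overload, and primers and polymerase can themselves suppress cleavage. Adding more of either could make you miss even more transgenic seed.

Try a cooler, leaner reaction. You don't need enough DNA for a ladder, and the best temperature can be lower than either the LAMP manual or a nuclease-only test implies. Scan 42–54 °C by reporter signal. Next, supply the nuclease with a fixed amount of heat-inactivated amplicon plus primers, polymerase, both or neither. If you see inhibition, cut primers to roughly a third and dilute the polymerase and other LAMP reagents by about 30%, leaving your detection components unchanged. Rerun the cooler points with serially diluted template and negative controls. A few copies per microlitre is a reasonable hope at 46–48 °C in 40 minutes, depending on your primers.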